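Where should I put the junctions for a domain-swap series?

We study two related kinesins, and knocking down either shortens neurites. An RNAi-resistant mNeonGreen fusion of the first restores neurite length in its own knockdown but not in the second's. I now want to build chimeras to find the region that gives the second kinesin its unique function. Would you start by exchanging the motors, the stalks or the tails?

First confirm that there is a difference to map. A tag can spare everything needed for self-rescue while preventing replacement of a paralog, so your chimeras might only map what overcomes the tag's interference. Evidence on how common this is remains thin.

Repeat both knockdowns with resistant, untagged versions of each kinesin, alongside your fusion, empty vector and undepleted controls. Compare levels by immunoblot. If the untagged first kinesin replaces the second, there is no unique neurite function to map at that dose. Build chimeras if it fails despite good expression and self-rescue, while the second succeeds.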